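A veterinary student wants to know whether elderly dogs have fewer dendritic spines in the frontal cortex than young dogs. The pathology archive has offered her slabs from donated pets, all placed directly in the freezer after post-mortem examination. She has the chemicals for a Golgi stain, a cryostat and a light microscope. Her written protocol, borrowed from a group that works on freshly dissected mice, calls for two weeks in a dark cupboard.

**Question 1. What is the most important change she should make?**

She should move the jars from the cupboard into ice water and allow about a month. Her slabs were never fixed, so their own enzymes begin breaking them down on thawing. Warmth helps the stain diffuse, but the tissue probably decays before it arrives. At room temperature she might see only a quarter as many neurons, with far fewer spines. Responding to sparse staining with a 37 °C incubator would worsen the loss.

**Question 2. How should she carry out the work?**

Using a fume hood and gloves, she prepares and chills a solution of 1% mercuric chloride, 1% potassium dichromate and 1% potassium chromate, collecting all waste as hazardous. Silver nitrate versions are unsuitable because in the cold they tend to mark vessels and miss spines.

She softens each slab only enough to trim it to 3 mm and submerges it at once. The sealed jar sits in a dark ice-water bath, which she keeps topped up with ice. A 4 °C refrigerator is her fallback. She renews the solution, always chilled, on days 1, 8, 15, 22 and 28. On day 30 she moves the tissue into 30% sucrose for three days and then cryosections it.

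**Question 3. How will she know that it has worked?**

She examines 100 µm sections of a spare piece, recording cell bodies per field, spines per 100 µm and Sholl intersections while ignoring stained vessels. Plentiful cell bodies do not prove completion, because they appear by about two weeks, while spines and branches are still filling. Distant dendritic tips may remain unstained in the cold.

The advantage rests on a small amount of mostly human cerebellar material, and its size in canine cortex is unknown. She should check a warmer piece from the same dog, region and depth, especially if full dendritic length matters.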